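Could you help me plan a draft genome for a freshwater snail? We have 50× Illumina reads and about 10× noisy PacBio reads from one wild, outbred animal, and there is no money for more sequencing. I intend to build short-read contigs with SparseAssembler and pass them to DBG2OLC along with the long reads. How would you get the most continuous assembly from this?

Plan on three assemblies. DBG2OLC finds overlaps between long reads using contigs as anchors. In the spider Stegodyphus dumicola, at about 9× PacBio coverage, removing contigs by length and read depth gives a longer, less fragmented assembly. If your snail behaves similarly, supplying everything would cost you continuity.

Plot depth against length and find where long contigs cluster. With identical settings and `LD 0`, which recomputes the compressed reads, assemble from all contigs, from those over 300 bp, and from those over 300 bp at 0.5 to 1.5 times the cluster's depth. Try a lower floor too, since an outbred animal can have real half-depth contigs.

Compare total length and N50, the usual contiguity score. Polish any filtered winner and the unfiltered assembly, then compare BUSCO gene completeness and duplication, short-read mapping, and places where several long reads break off together.

"Can I count on this working in a snail?"

No, the spider's gain isn't established for snails. Keep the simplest filter that gives the best assembly without worsening those checks, and otherwise use every contig.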